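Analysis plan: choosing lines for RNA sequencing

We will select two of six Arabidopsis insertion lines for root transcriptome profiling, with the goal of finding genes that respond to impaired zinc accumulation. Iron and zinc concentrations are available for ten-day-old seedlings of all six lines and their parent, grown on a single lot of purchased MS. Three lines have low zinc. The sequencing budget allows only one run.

Selection will wait until the zinc ranking has been checked on medium of known composition. Purchased MS may carry citrate, a nonstandard ingredient that can decrease seedling iron and alter zinc unequally across genotypes. Using one lot therefore does not protect the ranking, and we could end up sequencing an unrecognised response to citrate. How widely this occurs is unknown.

We will request the supplier's full formulation and prepare standard MS from its component salts. Portions will receive 0, 50 or 100 µM citrate, all at pH 5.7, and the original lot will form a fourth treatment. Each line and the parent will contribute three pools of about 200 seedlings per treatment on day 10.

For each metal, we will fit log concentration against genotype, citrate and their interaction, and estimate line-to-parent ratios. If the purchased lot gives different ratios, we will check whether matching its citrate concentration reproduces them.

Lines with stable deficits will take priority. Lines with citrate-dependent deficits will remain eligible as conditional mutants, to be sequenced both with and without citrate.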